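A psychologist would naturally assume that someone picking the less rewarding of two options is exploring. After rewards reverse, though, the poorer option is usually the old favourite. People with stronger habits then earn higher exploration scores without being any more adventurous.

A molecular biologist might equally trust leftover reporter fluorescence to show how poorly a silencing hairpin works. Yet long target inserts can leave more fluorescence even with good hairpins, perhaps through altered RNA folding. In each case, an overlooked trait moves candidates up or down the ranking.

**Exercise**

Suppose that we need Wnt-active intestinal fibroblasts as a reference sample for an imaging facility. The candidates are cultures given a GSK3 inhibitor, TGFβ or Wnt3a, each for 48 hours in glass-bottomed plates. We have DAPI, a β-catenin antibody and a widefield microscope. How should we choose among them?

**Solution**

Any ranking by nuclear brightness will reward cell-wide accumulation, much as the exploration score rewards habit. The link to the hairpins is also one of logic, with no shared mechanism. A culture that merely holds more β-catenin could become the standard against which real signalling is judged.

TGFβ is the candidate to watch, since it can increase β-catenin throughout fibroblasts, nuclei included, with no canonical transcriptional response. Not every laboratory finds this, so check it in yours. Add a whole-cell stain and rank cultures by the per-cell nuclear:cytoplasmic ratio, after removing secondary-only background from both compartments. Run vehicle and an APC knockdown control to show how far the ratio can move. Its sensitivity to ligands such as Wnt3a is unestablished, so measure AXIN2 too, and choose a culture in which both rise.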